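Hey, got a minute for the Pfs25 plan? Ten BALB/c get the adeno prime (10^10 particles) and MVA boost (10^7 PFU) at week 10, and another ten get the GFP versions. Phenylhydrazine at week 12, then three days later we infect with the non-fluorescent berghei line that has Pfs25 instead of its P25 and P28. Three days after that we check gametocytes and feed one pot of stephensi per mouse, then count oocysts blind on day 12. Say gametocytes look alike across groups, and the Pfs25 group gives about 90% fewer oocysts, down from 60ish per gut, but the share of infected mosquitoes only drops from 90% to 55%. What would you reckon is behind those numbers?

Let's put the two readouts side by side. We go from about 60 oocysts per gut to about six, but a mosquito needs only one to count as infected. If oocysts were scattered evenly at random, a mean of six would still infect over 99%. They are actually heavily clumped, as we can see from having 10% empty guts at a mean of 60. A negative binomial with dispersion around 0.5 roughly fits those controls, and cutting its mean to six leaves about 70% infected. Getting 55% takes a dispersion nearer 0.25, which is plausible if some mice make better antibody than others. So prevalence starts near saturation and falls much more slowly than intensity.

Could we be seeing something other than Pfs25 recognition? A non-specific effect would have to cut infectivity tenfold in just one group. Our GFP mice get the same vectors, phenylhydrazine and infection, gametocytes look alike, and we feed nearly three weeks after the boost, when the innate response to MVA should have subsided. Cross-reaction has little to work with either, because the obvious native targets, P25 and P28, are gone from this line. Neither is likely to contribute much.

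So I'd reckon we have real, strong but incomplete blockade by anti-Pfs25 antibodies. They enter with the blood meal, bind the developing zygotes and ookinetes, and stop about nine in ten from becoming oocysts. With a challenge this heavy, enough survive to infect many mosquitoes. We'd report about 90% reduction in intensity and about 39% relative reduction in prevalence, and we'd expect the mice with the lowest titres to give the most infected pots. At the few oocysts per gut typical of natural infections, the same activity should reduce prevalence considerably more, though we haven't measured that here.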